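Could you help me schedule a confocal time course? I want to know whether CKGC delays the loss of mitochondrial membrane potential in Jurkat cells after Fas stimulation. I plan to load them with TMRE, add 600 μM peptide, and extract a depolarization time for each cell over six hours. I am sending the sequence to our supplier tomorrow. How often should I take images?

Start with every five minutes, but amend tomorrow's order first. Unless you request N-acetylation and C-amidation, you will probably receive uncapped CKGC, which reportedly harms cells severely. Your depolarization times could then reflect peptide injury.

Capped CKGC protects at least one T-cell line against Fas after pretreatment with dithiothreitol (DTT) in water for 30 minutes at 37°C. Match DTT and pH in controls. Try any uncapped stock without Fas first, requiring about 90% of vehicle viability by ATP and dead-cell staining. Book the microscope once your certificate shows both caps.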